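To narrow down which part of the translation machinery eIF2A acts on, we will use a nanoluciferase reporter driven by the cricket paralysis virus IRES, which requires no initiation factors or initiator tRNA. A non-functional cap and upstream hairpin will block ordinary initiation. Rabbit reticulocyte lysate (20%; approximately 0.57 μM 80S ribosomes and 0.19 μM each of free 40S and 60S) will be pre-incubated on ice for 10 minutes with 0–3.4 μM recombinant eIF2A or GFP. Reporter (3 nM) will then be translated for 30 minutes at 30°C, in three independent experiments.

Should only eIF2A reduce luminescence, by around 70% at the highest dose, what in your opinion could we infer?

The lysate contains three times as many 80S ribosomes as free 40S subunits, and this IRES can bind vacant 80S directly as well as recruiting the subunits in turn. The route would matter for assigning the effect specifically to free 40S, but both routes bypass initiation factors and initiator tRNA, so the experiment's logic holds either way.

A 70% reduction, absent with GFP, would therefore indicate that eIF2A can inhibit translation without acting through those components. The ribosome is the leading candidate, and 3.4 μM eIF2A, roughly fourfold above total ribosomes, is enough to make sequestration plausible. Binding measurements would then be the next step towards distinguishing 40S, 60S and 80S as targets.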